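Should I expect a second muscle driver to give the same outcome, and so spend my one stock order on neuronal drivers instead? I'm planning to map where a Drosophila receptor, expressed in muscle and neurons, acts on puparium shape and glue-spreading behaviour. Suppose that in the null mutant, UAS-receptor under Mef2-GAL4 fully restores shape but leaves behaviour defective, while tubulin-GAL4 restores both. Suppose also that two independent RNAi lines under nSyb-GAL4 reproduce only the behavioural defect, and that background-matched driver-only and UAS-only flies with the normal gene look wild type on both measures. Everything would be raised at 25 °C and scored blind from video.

Your behavioural results point the same way from two directions. Tubulin-GAL4 shows that the transgene can restore glue spreading, Mef2-GAL4 fails to, and neuronal knockdown reproduces the defect. Two independent RNAi lines make an off-target effect unlikely, while constant temperature and blind scoring address variation in GAL4 activity and observer bias. Neuronal drivers look like a useful purchase.

Muscle drivers do differ in timing, strength and expression elsewhere, and Mef2-GAL4 can be active in some neurons. Still, normal shape after a neuronal knockdown strong enough to disrupt behaviour weighs against a neuronal explanation for the shape rescue, even allowing for incomplete RNAi. I wouldn't spend the order on that possibility.

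What gives me pause is that your UAS-only flies carry the normal gene. They show that the insertion does no harm, but cannot stand in for UAS-only flies in the null. UAS transgenes can express a little without GAL4, depending on insertion site and tissue. That would be invisible in a normal animal, yet might supply enough receptor to restore shape in a mutant. If shape needs little receptor and behaviour needs more, you would get every result you describe: leak restores shape, tubulin-GAL4 restores both, and partial knockdown disturbs only behaviour. Mef2-GAL4 need have contributed nothing.

So I would expect a second muscle driver to give the same outcome, but it would do so whether the rescue came from muscle or from leak, because the same insertion would be present. The cross that separates them uses stocks you already need for the rescue.

Spend the order on neuronal drivers, and score null mutants carrying UAS-receptor without any driver alongside the rescue animals, ideally as siblings. If their puparia remain misshapen, the rescue depends on Mef2-GAL4, and muscle is a well-supported site of action for shape. If shape is substantially restored, leave that site unassigned and test it by crossing your existing RNAi lines to Mef2-GAL4. The neuronal mapping can proceed in either case.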